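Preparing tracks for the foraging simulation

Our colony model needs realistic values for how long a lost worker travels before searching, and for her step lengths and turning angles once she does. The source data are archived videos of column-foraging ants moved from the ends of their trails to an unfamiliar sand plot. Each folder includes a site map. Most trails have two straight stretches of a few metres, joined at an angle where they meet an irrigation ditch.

Establish search onset before fitting anything. A displaced ant's first sharp turn can be a change to her trail's next stretch, despite the lack of pheromone and familiar scenery. Cutting there would shorten the model's travel time and put a directed run among its search steps.

1. Take each stretch's homeward bearing from the map, with a tolerance of ±arctan(half-width/length). Shift the map so that capture coincides with release. This locates the fictive bend and nest.

2. Digitise about five minutes per ant, because the evidence lies beyond the first turn. Start a new segment at each turn exceeding 60° that lasts at least 20 cm, and measure its heading from there.

3. Test first, second and later segments separately across ants, using Rayleigh's Z = nr² for n ants with mean resultant length r. Keep different trails apart, since pooling their bearings can mimic scatter. Uniformity is compatible with search, but is weak evidence when ants are few.

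4. Compare each directed segment's 95% confidence interval with the bearings of both stretches, the bend, the nest and the release point. Label next-stretch matches as retracing, returns towards release as backtracking, and unmatched directions as unexplained. Never reject retracing because the preceding run was short. Expect turns at roughly 40–80% of the distance to the bend.

5. Compute atan2(eastward offset, northward offset) from each turn to the fictive nest, and compare it with the actual heading by a paired circular test. This tells you whether simulated ants should follow the route or aim home.

6. If the model needs a trigger, collect two controls. Before displacement, hold far-end ants at the bend for 20 seconds, and make others walk the outer stretch's first half twice. These separate cues from distance, and switching only after walking points to path integration.

7. Fit search parameters from the point where headings scatter. Log clips ending at the first turn as unresolved reorientations, since they cannot show its function.

Check every colony separately, because the evidence covers one species and does not show full retracing of three-legged routes. The first-turn cutoff remains reasonable for straight trails.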